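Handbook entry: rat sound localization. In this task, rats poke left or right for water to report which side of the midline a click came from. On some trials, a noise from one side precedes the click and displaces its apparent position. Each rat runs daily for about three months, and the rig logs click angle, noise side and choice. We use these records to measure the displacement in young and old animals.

Paying by true speaker position would leave you underestimating the displacement, because rats learn to offset it. Paying randomly near the midline still leaves one-sided errors elsewhere, which teach the same habit.

1. Train click-only trials until performance is stable and unbiased, then keep them interleaved. They separate side preference from hearing.
2. Once all conditions have appeared, update this model after every trial: Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Here x is angle, λ lapse rate, Φ the cumulative normal, S_c sensory noise, D shared side preference, and P_c the displacement in context c, zero for clicks alone.
3. Take priors and starting boundaries from earlier sessions or other rats, because flat priors make early estimates swing.
4. Most importantly, give water for "right" above the posterior mean of P_c and "left" below it, so offsetting gains nothing. Leave D out, so side preferences still cost water.
5. Check for displacement shrinking across sessions, which suggests compensation. Evidence for this procedure is limited, so first confirm that it recovers known shifts from simulated learners.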